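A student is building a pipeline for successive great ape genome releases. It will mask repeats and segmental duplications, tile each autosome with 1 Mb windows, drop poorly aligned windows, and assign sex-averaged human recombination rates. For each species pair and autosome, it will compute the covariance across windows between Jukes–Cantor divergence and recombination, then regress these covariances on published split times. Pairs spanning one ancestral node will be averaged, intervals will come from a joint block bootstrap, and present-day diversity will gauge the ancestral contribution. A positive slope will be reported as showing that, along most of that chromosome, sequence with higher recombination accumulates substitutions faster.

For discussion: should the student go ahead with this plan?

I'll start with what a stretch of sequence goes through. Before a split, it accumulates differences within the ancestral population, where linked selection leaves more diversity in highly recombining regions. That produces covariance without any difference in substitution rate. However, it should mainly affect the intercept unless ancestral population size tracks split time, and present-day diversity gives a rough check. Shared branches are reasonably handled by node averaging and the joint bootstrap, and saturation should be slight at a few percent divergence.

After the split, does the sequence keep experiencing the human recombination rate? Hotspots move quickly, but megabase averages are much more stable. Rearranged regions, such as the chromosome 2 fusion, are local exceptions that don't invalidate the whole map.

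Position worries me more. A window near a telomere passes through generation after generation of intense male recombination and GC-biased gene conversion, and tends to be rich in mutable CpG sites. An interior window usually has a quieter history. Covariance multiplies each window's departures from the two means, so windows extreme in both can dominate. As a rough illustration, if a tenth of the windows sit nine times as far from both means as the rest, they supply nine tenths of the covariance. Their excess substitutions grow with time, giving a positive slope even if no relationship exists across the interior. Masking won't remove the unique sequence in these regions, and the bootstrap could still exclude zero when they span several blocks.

If the ends can outweigh everything else, they can also hide a trend of the opposite sign. So what does recombination do to an interior window over millions of years? Gene conversion and more efficient positive selection tend to add substitutions, but more efficient purifying selection prevents mildly harmful ones. Nothing guarantees that the upward forces win away from the telomeres. If they lose, the interior covariance becomes more negative with deeper splits, even as the whole-chromosome value climbs. Trimming would then reverse the slope, and the proposed statement would have the direction wrong for much of the sequence. The evidence on this is mixed, so neither sign should be assumed for any given autosome.

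The student should therefore change the plan and estimate two slopes for every autosome, one from all windows and one from the middle half, using the same joint bootstrap. I would also vary the cutoff around where divergence begins to turn upward, to check that the interior sign is stable. Both slopes should be reported, with a negative interior slope stated as slower substitution at higher recombination in that region, whatever the whole chromosome shows.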